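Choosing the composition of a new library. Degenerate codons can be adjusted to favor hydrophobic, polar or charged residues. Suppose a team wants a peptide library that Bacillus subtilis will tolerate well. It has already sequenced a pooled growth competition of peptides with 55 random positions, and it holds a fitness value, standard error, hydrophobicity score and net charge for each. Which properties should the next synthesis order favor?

The order depends on regression slopes, and those depend on what counts as an independent observation. A random library can contain families of almost identical peptides, created during construction or by later mutation. Neither a read threshold nor presence in all replicates excludes them. If one hydrophobic family fills a fifth of the table and happens to grow poorly, a regression across sequences can confidently condemn hydrophobicity on the evidence of a single founder. How often families grow that large is poorly known, so examine the data as follows.

First, calculate all pairwise Hamming distances, meaning counts of mismatched residues, with constant flanks included. Substitute edit distance for unequal lengths.

Second, draw their histogram. With residue frequencies p, unrelated pairs should center on 55(1 − Σp²), or about 52. Relatives lie near zero.

Third, run single-linkage clustering over many cutoffs and select one on the plateau where membership stops changing. Without a plateau, inspect alignments and show how the slopes depend on the cutoff.

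Fourth, list family sizes, locate the apparent hits among them, and report the totals of both sequences and families. If there are only singletons, the analysis by sequence stands.

Fifth, regress fitness on hydrophobicity and charge with family as a random effect. For an interpretable R², give each sequence the weight w = 1/SE², collapse each family's fitness and predictors to Σwx/Σw, and fit those means with weights Σw.

Sixth, refit using only each family's highest-weight member, because numerous singletons cause shrinkage of mixed-model residuals. Use these same representatives for any hit rate and its interval.

Change the codon mixture only for trends that hold across these fits. Even those trends describe detectable families, since the most harmful peptides may have vanished before the first sample was taken.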